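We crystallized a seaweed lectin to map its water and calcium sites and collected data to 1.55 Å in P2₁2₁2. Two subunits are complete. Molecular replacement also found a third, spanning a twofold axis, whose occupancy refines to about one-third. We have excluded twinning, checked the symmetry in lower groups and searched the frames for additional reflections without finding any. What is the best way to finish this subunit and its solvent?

Ordinarily you would lower the contour and build into the weak density, but here that density contains both the subunit and its symmetry mate. You could easily assign side chains and waters to the wrong one. Build instead in an artificial ordered supercell with the same average structure.

1. Triple an axis along which successive sites can hold one orientation, the other and a vacancy. I will assume b. Keep the space group, and confirm that its operators reproduce this packing without clashes.

2. Copy both complete subunits by one and two original b translations. Place the third once, clear of its mates. Make all chains fully occupied.

3. Use REINDEX to convert the merged data to (h, 3k, l). Completeness drops to one-third.

4. Extend the free-R flags to every reflection of the new cell, measured or not, preserving current assignments. This is the decisive step, because REFMAC5 then inserts calculated values for the missing 2mFo−DFc terms, separating the two orientations. A 1.5σ contour corresponds to about 0.5σ in your old map.

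5. In Coot, correct the third subunit and one copy of each other subunit, and add waters and ions. In every round, regenerate the translated copies, refine with NCS restraints and check geometry and rotamers. Difference peaks repeat with the original cell, so allocate them by coordination and contacts.

6. Collapse to the original cell, delete the duplicates and set the third subunit and its solvent to 0.33. Run REFMAC5 once against the original data, then inspect R-free and difference density. Deposit this model, describe the disorder, and supply the supercell model and map coefficients as supporting material.

You gain no observations, so built features will look too convincing and unbuilt ones too faint. Experience with the method is very limited, so confirm each calcium site with an omit map in the true cell.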